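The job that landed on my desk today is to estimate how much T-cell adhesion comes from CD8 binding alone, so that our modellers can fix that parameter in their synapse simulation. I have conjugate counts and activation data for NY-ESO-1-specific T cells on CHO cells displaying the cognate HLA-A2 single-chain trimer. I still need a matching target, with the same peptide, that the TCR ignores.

Any leftover TCR signalling would strengthen adhesion and be credited to CD8. The customary hotspot mutation K66A risks exactly that, and it can lower trimer density despite the tether. I will instead make V152E, using mature heavy-chain numbering. Its track record is short, so before counting conjugates I will require CD107a, IFN-γ and TNF at untransfected background after three hours, using high-expressing clones matched to wild type. I will also confirm CD8 function through coagonism and tell the modellers that absent activation does not prove absent TCR binding.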